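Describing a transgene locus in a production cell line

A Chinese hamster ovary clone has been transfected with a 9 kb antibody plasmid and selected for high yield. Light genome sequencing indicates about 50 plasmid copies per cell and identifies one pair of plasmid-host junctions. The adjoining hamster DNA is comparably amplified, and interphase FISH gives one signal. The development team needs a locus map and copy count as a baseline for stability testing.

These observations support an array of alternating plasmid and hamster DNA, but they do not place all 50 copies in it. Transfected plasmids also form head-to-tail concatemers. A concatemer has only two borders with the chromosome, so sparse reads may miss it while readily detecting the other array's repeated junctions. Neighboring arrays can share a FISH signal, and comparable amplification leaves room for additional copies. Assigning everything to the mapped array may overstate its size slightly or severalfold, and only structural tests show whether a given clone is affected.

Digest genomic DNA with an enzyme that cuts the plasmid once, and hybridize a Southern blot with a plasmid probe. Concatemers yield a 9 kb band, while alternating repeats yield the predicted junction fragments. Include a noncutting digest to check for free circles. Then calculate:

Alternating copies ≈ total copies × junction-band signal / total band signal.

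Confirm the division by fiber-FISH at the same passage, using contrasting plasmid and flank probes and a DNA counterstain. Score around a hundred plasmid-positive fibers, retaining those without flanking signal. Size each array from its longest examples, since fibers break and their proportions are not copy proportions. List any plasmid-only array separately, with its location undetermined.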